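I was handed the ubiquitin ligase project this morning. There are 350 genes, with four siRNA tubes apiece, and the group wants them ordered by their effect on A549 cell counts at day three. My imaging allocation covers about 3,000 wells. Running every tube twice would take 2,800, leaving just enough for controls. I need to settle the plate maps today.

Since I only need an ordering, I'll pool each gene's four siRNAs, 5 nM apiece. That can be as reproducible as averaging separate wells, and independent duplicates cost only 700 wells. I'll rank on mean plate-normalized scores.

More repeats would reproduce the same off-target bias, so spare wells go to fresh sequences against the leaders.

Experience elsewhere is mixed. I'll run a subset both ways, equally replicated, and abandon pools only if singles clearly agree better with another vendor's averaged siRNAs.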